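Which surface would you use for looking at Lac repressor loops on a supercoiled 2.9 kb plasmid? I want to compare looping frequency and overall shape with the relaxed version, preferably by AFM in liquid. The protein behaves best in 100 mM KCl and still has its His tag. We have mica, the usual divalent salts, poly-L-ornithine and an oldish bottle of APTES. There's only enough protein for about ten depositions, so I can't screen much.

I would use poly-L-ornithine on mica. It holds DNA in 100 mM KCl and traps molecules quickly, preserving more of the difference between supercoiled and relaxed shapes. Magnesium holds poorly at that salt, nickel can recruit the His tag, and old APTES tends to give lumpy films.

- Put 20 µl of 0.001% polyornithine on freshly cleaved mica for one minute, rinse thoroughly and dry. Optimize with DNA alone, increasing the coating if molecules move.
- Start with 1 nM plasmid and 2 to 3 nM tetramer for 15 minutes in HEPES/KCl without BSA. Excess repressor fills the operators separately and suppresses looping.
- Dilute to about 0.5 ng/µl DNA just before depositing, wait two minutes, rinse gently with the same buffer and image at low force without drying.
- Spend two depositions on the protein ratio, three on each topology and two on controls with 1 mM IPTG, aiming for 100 molecules each.

Score a loop only when a protein-height particle sits at the junction and both contour lengths match the operator spacing, because supercoil crossings readily mimic loops.

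If the background stays rough, fresh APTES or APS is the best alternative. If the tip dislodges the repressor, rinse and dry that same sample for imaging in air, which costs no more protein but makes shapes less reliable.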